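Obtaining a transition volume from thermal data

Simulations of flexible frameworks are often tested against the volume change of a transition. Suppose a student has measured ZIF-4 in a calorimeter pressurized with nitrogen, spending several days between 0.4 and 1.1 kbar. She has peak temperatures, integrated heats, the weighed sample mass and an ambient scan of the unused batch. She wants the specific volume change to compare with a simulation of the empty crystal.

The relation Δv = ΔS(active) × dT/dp requires an entropy and a slope belonging to the same material. The unused batch cannot safely supply that entropy. Within hours, nitrogen in the pores can lastingly move the transition by tens of kelvin, even far below collapse pressures. Nor is the weighed mass a safe divisor, since half or more may have become inactive, partly as a dense polymorph.

The student must therefore characterize the recovered powder anew. A wide ambient-pressure scan gives ΔS(total). Quantitative diffraction above and below the new transition gives the dense and untransformed shares of the total mass. Then

ΔS(active) = ΔS(total)/[1 − w(dense) − w(untransformed)].

If some inactive material escapes quantification, this is a lower bound. She fits dT/dp to pressurized points only, because decompression probably releases some gas, and checks the resulting Δv against diffraction.

Her answer describes the exposed framework, whose gas content remains unmeasured. To test a simulation of the empty crystal, she should repeat the measurement on fresh powder in a non-penetrating fluid such as silicone oil.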